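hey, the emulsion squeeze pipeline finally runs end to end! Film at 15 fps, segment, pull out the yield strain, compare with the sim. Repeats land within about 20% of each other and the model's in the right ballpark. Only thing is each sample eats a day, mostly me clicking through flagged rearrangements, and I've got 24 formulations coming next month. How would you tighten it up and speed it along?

Nice, now go after the clicking, using the events you've already judged as a test set. Automatically accept a rearrangement when one pair separates, their two shared neighbours join, and the new contact lasts about five frames (a third of a second). Reject flags where a track vanishes or a droplet's area jumps more than roughly 15%, since those are usually segmentation errors. Review only the leftovers, such as clustered events, as short looping clips with single key answers.

Tune on a few old samples and test on the rest, comparing the final yield strain. If it shifts by under about 5% with no consistent bias, drop the full review and spot check thirty events per sample. Try it with no review at all, too, as the clicking may barely change the answer. If rules fall short, train a random forest on your labels.

Your 20% scatter is workable for screening. Three independent loadings bring the standard error to about 12%, if that 20% is a standard deviation. To tighten it, fix the loading volume, rest time, temperature and squeeze rate, and save extra repeats for close calls.

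Before the 24 arrive, try the pipeline on the most extreme droplet size and contrast you expect, then freeze the settings and batch overnight. Randomise the order and run one reference emulsion each day to catch drift.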